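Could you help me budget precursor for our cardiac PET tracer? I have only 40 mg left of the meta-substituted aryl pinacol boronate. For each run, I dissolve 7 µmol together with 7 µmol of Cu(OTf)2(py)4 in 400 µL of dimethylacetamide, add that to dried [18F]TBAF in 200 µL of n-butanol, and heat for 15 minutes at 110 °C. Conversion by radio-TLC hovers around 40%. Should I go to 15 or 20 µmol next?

Stay at 7 µmol for now, and split your dimethylacetamide: 100 µL for the copper and 300 µL for the boronate. Add only the copper solution to your fluoride, stir for five minutes at room temperature, and then add the boronate and heat as before.

Your shared solution gives copper no time alone with fluoride, which can cost about half the conversion. Extra precursor would partly hide that loss while draining your stock. The benefit is not established across substrates, so run both sequences a few times, and revisit loading with the pre-stir in place.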